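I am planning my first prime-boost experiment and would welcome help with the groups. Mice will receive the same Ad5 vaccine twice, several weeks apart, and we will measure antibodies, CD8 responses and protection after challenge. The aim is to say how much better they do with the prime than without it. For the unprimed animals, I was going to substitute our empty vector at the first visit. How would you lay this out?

Give your unprimed animals buffer at the first visit. Empty Ad5 induces immunity to the carrier, which usually diminishes or eliminates antibody and CD8 responses to the later vaccine. Using it as your baseline therefore tends to flatter the prime.

With doses, routes and dates matched, assign group A two vaccinations, B buffer then vaccine, C empty vector then vaccine, and D buffer throughout as the challenge reference. On the mean log scale, A − B answers your question. C − B measures what vector exposure does, and A − C isolates the antigen's contribution.

Put a two-sided confidence interval on C − B for each of antibodies, T cells and protection, since they can diverge. Antibodies occasionally increase, as with fiber-displayed epitopes or, for unknown reasons, Friend virus antigens. Experience differs across labs, so verify the direction in your mice.

Before starting, make sure your insert has a known CD8 epitope. Afterward, confirm exposure with anti-Ad5 serology, and do not call two groups equivalent merely because both have undetectable virus.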